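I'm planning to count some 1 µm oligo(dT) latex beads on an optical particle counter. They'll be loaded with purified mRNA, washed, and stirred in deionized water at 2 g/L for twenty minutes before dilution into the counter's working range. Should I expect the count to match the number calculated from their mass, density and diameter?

That depends on every unit being detected separately. Anything that a method fails to tell apart enters the tally as one, pulling the total down. Neuroscientists meet a statistical version when they cluster neural responses to count the variables encoded. They tend to find too few, probably partly because related variables blur together.

Your beads could merge physically, giving a low count that you might blame on losses during washing.

I suspect they will, although I can't be sure for latex. Magnetic oligo(dT) beads of this size, once loaded with RNA, agglomerate to 3–6 µm within minutes in vigorously stirred water. They remain around 1.1 µm in Tris with 0.5 M LiCl and 1% SDS, despite all that salt. Split your batch between those liquids, sonicate both, and follow size and count every five minutes from the start. If water is the problem, its count should fall as size rises, and microscopy should reveal clusters. Use only counts from a suspension you've seen to be single.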